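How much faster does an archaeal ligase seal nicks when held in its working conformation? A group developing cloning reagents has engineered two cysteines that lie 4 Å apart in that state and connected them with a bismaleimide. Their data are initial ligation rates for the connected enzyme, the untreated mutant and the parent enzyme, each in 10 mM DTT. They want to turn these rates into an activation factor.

A bulk rate sums the contributions of every molecule, including any that locked themselves. Cysteines this close can do so through a disulfide that may outlast 10 mM DTT, so expect the untreated ligase to behave as locked.

Give free enzyme a rate v and locked enzyme a rate Av, assuming both links work equally well. With a fraction f oxidized, the untreated rate is fAv + (1 − f)v. Dividing by the fully crosslinked rate gives R = f + (1 − f)/A. The obvious estimate, 1/R, recovers a real activation only when f is zero and never exceeds 1/f.

DTT can lower f without cutting bismaleimide links. Therefore, measure R at 0, 10, 25, 50, 100 and 150 mM fresh DTT, including the parent enzyme to reveal general inhibition. Choose the mildest treatment that brings R to a low plateau, maintain it during ligation, and calculate A = 1/R there.

The decline may begin only above roughly 50 mM. Support for that is indirect and limited to one helicase, so confirm reduction by acid quenching, denaturing alkylation and mass spectrometry.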